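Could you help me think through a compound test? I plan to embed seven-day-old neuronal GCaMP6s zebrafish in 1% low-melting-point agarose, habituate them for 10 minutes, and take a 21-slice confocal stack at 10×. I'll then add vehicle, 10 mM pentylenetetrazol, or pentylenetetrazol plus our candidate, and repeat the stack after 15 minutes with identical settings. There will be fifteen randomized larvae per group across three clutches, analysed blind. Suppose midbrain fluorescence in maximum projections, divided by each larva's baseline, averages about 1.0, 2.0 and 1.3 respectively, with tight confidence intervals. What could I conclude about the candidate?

Your vehicle ratio of 1.0 suggests that bleaching, settling and liquid addition cause little net drift, and the doubling with pentylenetetrazol shows that it gets through the agarose and acts within 15 minutes. Against that, the candidate removes about 70% of the induced rise, from 1.0 above baseline to 0.3.

I would first ask whether one stack samples an episodic process well enough. Slices are taken in sequence, and a maximum projection can catch or miss a burst. However, GCaMP6s smooths activity over seconds, and you are averaging fifteen randomized larvae per group. Lucky timing would mainly add scatter, so it is a poor explanation for this gap with tight intervals. Movement in soft agarose is similar: it can distort individual stacks, but it is unlikely to create a consistent doubling across the midbrain, and gross displacement will be visible in the slices.

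The other question is whether the candidate lowers the signal without specifically opposing seizures. Purely optical dimming would have to remove about 35% of the fluorescence, which is unlikely for an ordinary colourless compound at screening concentrations. General neuronal depression is more plausible, since sedatives also lower calcium activity. That would still be a real effect on the brain, though, so it limits what you can say about selectivity. Simple muscle paralysis would not be expected to suppress the brain response this way.

You could conclude that the candidate substantially reduces the pentylenetetrazol-evoked midbrain calcium signal at 15 minutes, by roughly 70% on this measure, which is good initial evidence of anticonvulsant-like activity. That figure does not mean 70% fewer seizures, and it does not establish a mechanism. A candidate-only group with heartbeat and touch-response checks would address selectivity, and time-lapse imaging or field recordings would show whether discharges become rarer or smaller.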